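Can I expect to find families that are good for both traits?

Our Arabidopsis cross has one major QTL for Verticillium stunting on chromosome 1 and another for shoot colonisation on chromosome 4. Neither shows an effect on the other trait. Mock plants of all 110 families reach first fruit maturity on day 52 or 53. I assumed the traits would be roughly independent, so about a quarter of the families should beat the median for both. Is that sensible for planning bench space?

Yes, plan on about a quarter. Separate QTL can mislead when families develop at different speeds and both traits follow that timing, for instance when slow families are more stunted but less colonised. Your families mature within a day of one another, so there is practically no variation in timing to connect the traits.

With unlinked loci, approximate independence is a reasonable expectation: 0.5 × 0.5 × 110 gives 27 or 28 families, give or take sampling variation. Plot relative height against colonisation as usual, and keep those that do well on both.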